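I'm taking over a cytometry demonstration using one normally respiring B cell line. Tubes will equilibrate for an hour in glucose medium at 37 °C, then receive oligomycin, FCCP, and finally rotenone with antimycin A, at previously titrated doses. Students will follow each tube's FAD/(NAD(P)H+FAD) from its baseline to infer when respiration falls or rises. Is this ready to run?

We're letting fluorescence stand in for oxygen use, which can fail when populations have different metabolic histories. Activated B cells with chronically impaired mitochondrial DNA replication can show low NAD(P)H and a high ratio while respiring poorly. Reports differ, so I'd verify that if I were comparing genotypes.

Here, though, every comparison lies within one line across successive additions, which is where the ratio does track oxygen consumption. There is no second population with a different past.

I'll run it as written, reading each plateau. The ratio should fall with oligomycin, rebound with FCCP, and fall again with the last two inhibitors.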